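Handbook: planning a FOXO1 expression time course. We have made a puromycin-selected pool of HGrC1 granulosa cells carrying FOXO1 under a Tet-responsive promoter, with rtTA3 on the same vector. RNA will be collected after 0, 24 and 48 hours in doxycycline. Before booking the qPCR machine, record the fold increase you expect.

Record high expression at time zero and a fold change probably near one. The usual 10-100-fold estimate ignores the host. HGrC1 retains the Tet-Off activator tTA from its immortalization, which drives this promoter without doxycycline. Adding the drug mostly exchanges tTA for rtTA3. The flat response is inferred from that mechanism, so check it.

1. List the line's introduced regulators and the promoters of its immortalizing genes, because your vector map shows neither.
2. Give parental cells a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses indicates resident tTA.
3. Collect treated and untreated wells at each time. Calculate ΔCt = transgene Ct − reference Ct, then induction = 2^(untreated ΔCt − treated ΔCt). Inspect baseline ΔCt, because scaling it to one hides existing expression.
4. Measure parental growth with and without doxycycline, since the drug may shut down the immortalizing genes.
5. If tTA is active, compare several clones with identically selected fluorescent-protein-only controls, because untreated cells already overexpress FOXO1. For timed onset, use a cumate switch.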